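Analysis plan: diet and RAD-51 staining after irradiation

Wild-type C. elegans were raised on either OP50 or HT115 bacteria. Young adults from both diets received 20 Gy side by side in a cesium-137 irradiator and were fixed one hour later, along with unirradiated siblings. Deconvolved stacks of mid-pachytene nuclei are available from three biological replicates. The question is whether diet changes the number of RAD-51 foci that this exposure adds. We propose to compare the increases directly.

A dose calibration would be needed if we were trying to reach a particular focus count from an assumed break yield. Such yields overstate induced RAD-51 foci roughly threefold, the gain at this stage and time being about 0.7 per Gy. That figure is not consistent across laboratories, and our untreated and exposed OP50 samples let us check it. This study, however, compares observed foci at one shared dose. Nothing is converted from breaks, so the direct comparison will proceed.

A scorer blind to diet will count foci, leaving out apoptotic nuclei and treating merged tracks identically in all groups. Counts will be averaged within each gonad, since nuclei from one gonad are not independent. We will fit gonad means with terms for diet, irradiation and their interaction, accounting for replicate and culture plate.

The interaction estimates how much diet changes the radiation-induced increase. We will report it in foci per nucleus with a 95% confidence interval. No additional doses or correction factors are required.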